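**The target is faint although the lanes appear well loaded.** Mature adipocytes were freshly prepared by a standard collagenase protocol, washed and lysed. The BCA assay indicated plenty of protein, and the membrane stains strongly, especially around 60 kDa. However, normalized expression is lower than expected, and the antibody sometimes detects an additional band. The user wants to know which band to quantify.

**Look for BSA in the isolation recipe.** It readily accompanies these protein-poor cells into the lysate, where both BCA and membrane stains register it. The cellular load is only the intended load × (1 − f), where f is albumin's fraction of measured protein. Nonspecific antibody binding at 60–65 kDa can also pass for a target such as GLUT4, which runs near 54 kDa. Probe for BSA, and do not quantify bands that rise and fall with it.

**Repeat the isolation without albumin, starting with the collagenase step.** Removing it only from the washes is insufficient, since weak normalized signals and false bands can remain after three extra rinses. Cell recovery seems unaffected, but this has had little testing, so confirm it on a divided tissue sample. Validate separately if cells are destined for culture or functional work.

**If BSA must stay, change the reference.** Wash thoroughly and normalize to a cellular protein you have validated, trying actin first. This addresses the denominator but leaves any false band in place.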